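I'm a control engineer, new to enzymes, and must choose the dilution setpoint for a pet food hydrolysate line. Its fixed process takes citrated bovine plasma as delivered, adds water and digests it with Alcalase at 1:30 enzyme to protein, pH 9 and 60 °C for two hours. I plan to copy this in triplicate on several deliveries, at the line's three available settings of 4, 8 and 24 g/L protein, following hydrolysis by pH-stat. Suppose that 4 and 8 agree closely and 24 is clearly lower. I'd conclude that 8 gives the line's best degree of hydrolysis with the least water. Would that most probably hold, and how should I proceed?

Plasma contains roughly 70 g/L protein, so the three settings represent dilutions of about eighteen, nine and threefold. Enzyme rises in proportion to protein, which means that similar fractional conversion at 4 and 8 g/L is reasonable. A fall at 24 g/L is also plausible, since inhibitory peptides and plasma protease inhibitors are more concentrated there. Citrate also rises, from around one to several millimolar, and can bind the calcium that stabilises Alcalase at 60 °C.

Those effects could confuse a study of enzyme mechanism, but they do not undermine this decision. The line uses the same plasma, additives and conditions, so whatever suppresses digestion at the bench should also operate in production. Repeating across deliveries covers variation in the feed.

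The remaining question is whether the measurement could manufacture the ranking. Protein contains about 8 millimoles of peptide bonds per gram, so 15% hydrolysis requires roughly 5, 10 and 29 millimoles of base per litre. At pH 9 and 60 °C, nearly every cleavage releases a titratable proton, making the method well suited. Absorbed carbon dioxide also consumes base and would flatter dilute samples. However, a fixed background would inflate the result at 4 g/L twice as much as at 8, so their close agreement argues against a large error. Buffering by plasma does not itself consume further base once the pH is held constant.

The conclusion would most probably hold among the three available settings. Proceed with the planned comparison, bringing each mixture to stable temperature and pH before adding enzyme and counting base. If the supposed pattern recurs across deliveries, choose 8 g/L, which gives essentially the same degree of hydrolysis as 4 g/L with slightly less than half the added water.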